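Read hastily, a high mutual information score between two neurons means that one excites the other. But the score also climbs when one cell's firing predicts the other's silence, so unconnected pairs can crowd the top of the list.

In brain imaging, smoothing confined by anatomy can beat ordinary smoothing of equal width. Yet it averages fewer image elements, so a score that penalises blurring may simply reward it for doing less. Both scores answer to something besides their advertised subject.

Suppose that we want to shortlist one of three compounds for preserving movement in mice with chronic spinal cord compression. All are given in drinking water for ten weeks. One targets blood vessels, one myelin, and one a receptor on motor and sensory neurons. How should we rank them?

The handy choice, walkway gait, also has a second input, and a group with more of that input will score as more impaired. Here it is pain, which the third compound could alter. Sore mice may guard their paws, taking short, wide steps, so a compound that preserves strength while heightening sensitivity could finish last.

Measure sensitivity alongside any gait recording, at baseline and fortnightly, shams included. Count withdrawals to ten touches per paw with a 0.4 g filament, and average three tail flick latencies. Rank the compounds against matched shams by final swimming speed, since water unloads the paws, and by time on a rotating rod. Save all rod training for the end, because it might act as rehabilitation.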